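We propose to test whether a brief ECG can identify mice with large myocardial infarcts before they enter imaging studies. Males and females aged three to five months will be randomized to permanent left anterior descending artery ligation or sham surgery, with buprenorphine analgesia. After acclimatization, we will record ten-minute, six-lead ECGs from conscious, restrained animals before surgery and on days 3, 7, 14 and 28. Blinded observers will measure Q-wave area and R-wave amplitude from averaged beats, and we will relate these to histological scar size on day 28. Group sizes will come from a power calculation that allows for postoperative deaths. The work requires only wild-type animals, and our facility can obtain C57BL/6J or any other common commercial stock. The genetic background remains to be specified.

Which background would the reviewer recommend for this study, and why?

The study depends on animals with large infarcts surviving to day 28, since only then can their ECGs be paired with a scar measurement. After permanent ligation, C57BL/6J mice, especially males, are prone to ventricular rupture at around days three to seven, and the risk rises with infarct size. Allowing for deaths in the power calculation restores numbers, but the survivors would still be skewed toward smaller infarcts and toward females. The ECG would be tested least well in the very animals it is meant to identify. The 129 strains are also highly susceptible, and with no engineered allele involved, there is little reason to accept this loss.

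The alternative must also give interpretable measurements. Q waves deepen and R waves shrink when electrically active muscle is lost, whatever the cause. BALB/c mice rupture less often, but they are prone to spontaneous epicardial calcification, and DBA/2 and C3H mice can calcify injured myocardium. Such lesions and their accompanying fibrosis could alter voltages or complicate scar measurement. Baseline recordings and shams would reveal existing disease, but would not account for calcification provoked by infarction.

Surface voltage also depends on heart position and the tissue between heart and electrodes. Outbred CD-1 mice are robust, but their variable size and fatness could add scatter at these ages. FVB/N mice are more uniform, have a low tendency to rupture and generally survive large infarcts. Their retinal degeneration has no bearing on these endpoints. They are active animals, so muscle noise and movement during restraint could obscure small Q waves, but acclimatization and beat averaging over ten minutes should deal with most of that. Changes caused by thoracotomy or buprenorphine will also appear in the shams.

I recommend FVB/N for both sexes. I am fairly confident that it will preserve the upper range of infarct sizes better than C57BL/6J, although some deaths from heart failure or arrhythmia should still be expected. Animals that die early should undergo necropsy so that any remaining selective loss is visible, and the resulting ECG threshold should be revalidated before use on another background.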